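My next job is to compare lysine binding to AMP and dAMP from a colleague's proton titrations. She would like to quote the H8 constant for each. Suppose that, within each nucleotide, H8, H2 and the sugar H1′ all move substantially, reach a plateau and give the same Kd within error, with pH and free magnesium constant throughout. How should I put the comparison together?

Quoting one proton would worry me if others on the same molecule told a different story, or if I had no others to compare. That trouble does occur for AMP with glycine, where using H8 or H2 can move it between first and last place.

Here, though, three protons covering both base and sugar give one answer. Their shifts are large and saturating, so the agreement is more than an overlap of huge error bars, and pH and free magnesium are steady. Picking another proton would leave the result unchanged. H8 is enough.

I'll fit its position to δ = δ₀ + Δδmax·L/(Kd + L), taking L as the lysine concentration. If Kd isn't far above the nucleotide concentration, I'll use the quadratic version to allow for the lysine that is bound. Then I'll calculate confidence intervals and see whether the gap between AMP and dAMP exceeds its uncertainty, treating them as indistinguishable if it doesn't.

One sentence in the methods can record that H2 and H1′ agree. I'll go ahead with the two H8 constants, as she proposed.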